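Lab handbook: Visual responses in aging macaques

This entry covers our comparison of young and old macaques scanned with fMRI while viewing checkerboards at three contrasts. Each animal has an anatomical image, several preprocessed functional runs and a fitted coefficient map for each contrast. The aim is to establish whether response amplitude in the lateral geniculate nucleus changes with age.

1. Prepare an atlas mask and individual tracings made blind to age, and declare which is primary. Tracing alone is insufficient because a small nucleus's boundary can affect one group more, so bias need not cancel.
2. In each mask, take the top 10% of voxels by each condition's t-statistic and, separately, by one omnibus F-test. Compare conditions using the F-selected set, which keeps the voxels constant.
3. Add a whole-mask average to guard against selection bias.
4. Compute 100 × mean condition coefficient / mean baseline signal in the same voxels, giving percent signal change.
5. With animals and model fixed, tabulate group means, differences and confidence intervals. Swap the outline alone first, since it may matter most.
6. Compare traced-minus-atlas amplitudes between ages, because lost significance does not establish unequal effects.
7. If results diverge, inspect mask volume, registration, temporal signal-to-noise and voxel location for an explanation.

Claim an age effect only if its direction and rough size survive both outlines. This precaution rests on limited human evidence, so step 6 is our check in macaques.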